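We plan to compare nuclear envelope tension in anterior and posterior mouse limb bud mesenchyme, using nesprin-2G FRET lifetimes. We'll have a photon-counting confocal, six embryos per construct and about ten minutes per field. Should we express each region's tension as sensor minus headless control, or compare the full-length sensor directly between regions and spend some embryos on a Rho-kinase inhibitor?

**Best answer**

Your first option trusts a disabled analogue to mark zero. Disabling one function doesn't make something inert, and if it moves the readout as the real stimulus does, subtraction gives too little or the wrong sign. Worm researchers meet this with L-glucose, an unmetabolised control sugar that can reproduce the very glucose response under study.

Your analogue is the headless protein, and your stimulus, tension, lengthens donor lifetime. Truncated controls usually read shorter than their sensors, but this one reads longer in mouse limb buds. That finding comes from a single laboratory, and its cause is unsettled. You could end up assigning negative tension to regions that are being pulled.

Take the second option, with embryos as replicates. The inhibitor should shorten the sensor's lifetime relative to vehicle, establishing force dependence. Still image the headless construct, comparing its mean and localisation with the sensor's. It should read alike in both regions, and a shift shared with the sensor suggests an artefact. Add a donor-only reference, which should read longest. Finally, fit two exponentials to each whole field, fix the fast lifetime for the individual nuclei, and report only the slow one, because the fast component is probably autofluorescence.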